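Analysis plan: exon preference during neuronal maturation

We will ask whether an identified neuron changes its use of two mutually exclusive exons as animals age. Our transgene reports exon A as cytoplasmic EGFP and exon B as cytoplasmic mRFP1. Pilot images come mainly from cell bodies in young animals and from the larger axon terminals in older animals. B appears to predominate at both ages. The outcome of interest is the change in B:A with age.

Age comparisons will be made within a compartment, so we will collect somata and terminals at both ages. Soluble reporters can favor the dominant exon more strongly in terminals, which could create a false age effect in the pilot images. That expectation rests on one gene in larval fly motor neurons, so tests will be two-sided.

We will add a construct with reversed fluorophores and keep acquisition settings fixed. For every age and compartment, the reporter ratio will be sqrt(R1 × R2), where R1 is red/green with B red and R2 is green/red with B green. We will check that red detection efficiency, sqrt(R1/R2), is stable across ages.

Each animal will contribute one value of D = log2[(terminal B/A)/(somatic B/A)]. Averaging the two construct means will estimate the shift independent of color, and halving their difference will estimate the color effect. We will also vary background subtraction and examine sparsely labeled preparations, since shared imaging errors survive the swap.

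Any claim about native isoform percentages will require endogenous RNA measurements.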